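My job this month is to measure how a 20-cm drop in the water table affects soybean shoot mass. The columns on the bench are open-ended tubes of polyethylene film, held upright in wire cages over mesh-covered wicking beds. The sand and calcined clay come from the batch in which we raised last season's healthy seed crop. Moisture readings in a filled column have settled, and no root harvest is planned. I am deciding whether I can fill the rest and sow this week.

The usual approach is to fill the columns as they come and weigh the shoots, and its weakness is that it takes the container and medium on trust. That matters when the mix sits against bare PVC, where wick-watered soybean can grow stunted and shallow-rooted. The evidence is narrow and the cause unknown, but it justifies polyethylene sleeves even in shoot-only work.

My columns, though, are made of polyethylene film. The roots already meet the surface a sleeve would provide, so a second layer would add nothing.

An unfamiliar clay would also hold me up, since some wick well yet cause necrosis or kill plants before maturity. This batch has already carried healthy soybeans to seed.

I'll therefore go ahead as planned. I'll fill the columns so the mix touches the mesh, saturate them, let them drain for about four days until readings stabilize, and sow. After establishment, I'll lower the water table by 20 cm in a randomly chosen half. At harvest I'll dry and weigh the shoots and compare them directly with the controls.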